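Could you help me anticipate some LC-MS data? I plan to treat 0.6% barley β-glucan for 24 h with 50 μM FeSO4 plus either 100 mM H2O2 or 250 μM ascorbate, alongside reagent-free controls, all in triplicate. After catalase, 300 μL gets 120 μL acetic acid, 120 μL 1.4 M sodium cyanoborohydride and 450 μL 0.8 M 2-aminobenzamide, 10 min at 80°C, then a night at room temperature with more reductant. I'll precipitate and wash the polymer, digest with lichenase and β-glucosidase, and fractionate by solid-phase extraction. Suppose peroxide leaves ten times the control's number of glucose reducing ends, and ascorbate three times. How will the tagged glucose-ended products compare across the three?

Let's start with what we are counting. Each glucose reducing end can take one tag, and the many ends that lichenase creates appear only after the reagents have been washed away.

Could hot acetic acid make extra ends during labelling? Equal hydrolysis in every tube wouldn't cancel: adding one control's worth would turn 10:3:1 into 5.5:2:1. But our mixture is partly buffered, at roughly pH 3, and is hot for only ten minutes. As a rough estimate, that breaks a few bonds per hundred thousand, against about one existing end per thousand residues, which is too little to matter.

What else differs between the tubes? Oxidised chains are shorter, so we might lose more during precipitation. Yet ten times as many ends still leaves typical chains around a hundred residues long, and those precipitate well. Oxidation also adds other carbonyls that compete for the label, but we have 360 μmol of amine against only 11 μmol of sugar units.

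So we should see the same family of small tagged glucose-ended products in all three, with summed signals of roughly 10:3:1 for peroxide, ascorbate and control. We should sum across the extraction fractions and count tagged pentoses and oxidised residues separately.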